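How can a large difference between male and female fly brains escape careful measurement? The regions most enlarged in males cut across the compartments that anatomists traditionally measure. Each compartment's volume blends enlarged tissue with ordinary tissue, so the contrast fades, although a trained observer can see it directly. Any measurement can suffer this way when its boundary encloses things that behave differently.

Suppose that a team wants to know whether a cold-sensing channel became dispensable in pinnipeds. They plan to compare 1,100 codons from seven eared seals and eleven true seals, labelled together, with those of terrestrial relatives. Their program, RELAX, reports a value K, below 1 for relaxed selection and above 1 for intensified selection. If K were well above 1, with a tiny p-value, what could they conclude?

Here too, a familiar name has set the boundary, and whatever differs inside it will be blended. "Pinnipeds" is the traditional compartment, and a family losing constraint would be the distinctive patch within it. Living in the same sea doesn't guarantee experiencing the same selection.

In the fly, blending merely weakens the contrast. In RELAX, one lineage can dominate the fit, producing significant intensification overall while another is significantly relaxed. How often this happens is unknown, but the team could declare a gene increasingly important in animals that are losing it.

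Their result would be provisional until the major subclades had been tested separately. They should define the two families in advance, then run each, including its internal branches, against the same specified terrestrial reference, with the other family unlabelled. They should correct for multiple tests and treat a nonsignificant result as inconclusive. If the two K estimates fall on opposite sides of 1, they should report both and drop the clade-wide claim.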